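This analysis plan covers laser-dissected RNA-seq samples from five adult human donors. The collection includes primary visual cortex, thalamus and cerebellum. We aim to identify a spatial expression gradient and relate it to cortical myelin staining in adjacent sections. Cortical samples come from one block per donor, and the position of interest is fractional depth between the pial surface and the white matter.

Excluding noncortical tissue can weaken gradients when they are segments of axes spanning the brain, because other structures help locate those axes. Our coordinate is depth within the cortical sheet, on which thalamus and cerebellum have no position. We will therefore use cortical samples alone, as usual. After correcting donor effects, we will fit partial least squares of expression against depth and select components by leaving out whole donors. We will regress staining on the resulting scores and compare that fit with a model using depth alone.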